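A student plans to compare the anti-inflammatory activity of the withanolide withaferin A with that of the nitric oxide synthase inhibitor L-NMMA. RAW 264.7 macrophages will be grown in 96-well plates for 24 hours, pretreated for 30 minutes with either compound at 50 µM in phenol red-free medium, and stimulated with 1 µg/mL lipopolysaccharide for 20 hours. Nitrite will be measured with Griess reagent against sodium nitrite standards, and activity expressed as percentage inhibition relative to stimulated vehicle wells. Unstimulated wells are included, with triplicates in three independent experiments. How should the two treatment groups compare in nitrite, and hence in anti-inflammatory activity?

Let's start with what nitrite tells us. It reflects nitric oxide output per cell multiplied by the number of working cells. The assay suits compounds like L-NMMA, an arginine analogue that inhibits the enzyme while leaving macrophages alive, so we silently assume equal survival across wells.

Does withaferin A meet that assumption? It is a thiol-reactive electrophile that inhibits NF-κB signalling at roughly submicromolar concentrations, but typically kills cultured cells in the low micromolar range. At 50 µM for 20 hours, we are roughly ten times or more above that toxic range, so we should expect most cells to die. Dead cells make no nitrite, and neither our vehicle nor our unstimulated wells would reveal the cause. Meanwhile, L-NMMA competes with roughly 0.4 to 1 mM arginine in the medium, so 50 µM should inhibit only partly.

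We therefore expect near-baseline nitrite with withaferin A, apparently close to 100% inhibition, and intermediate nitrite with L-NMMA. That cannot rank their anti-inflammatory activity, because the withaferin A result will be dominated by cytotoxicity. We should titrate it from about 0.03 to 3 µM, measure viability in the same wells by ATP content or cell counts, and compare dose responses only where viability stays above about 90%.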